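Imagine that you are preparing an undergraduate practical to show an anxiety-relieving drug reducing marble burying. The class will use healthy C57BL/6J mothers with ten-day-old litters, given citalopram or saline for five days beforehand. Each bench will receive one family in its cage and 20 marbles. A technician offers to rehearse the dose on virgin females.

**What will the saline benches see?** Mothers with pups bury about one marble, even in new cages, leaving almost no decrease to demonstrate.

**Would a failed rehearsal rule out the dose?** No. Five daily intraperitoneal doses of 5 mg/kg bring separated mothers down to roughly one marble without detectably affecting virgins. My guess is that nursing increases responsiveness to the drug.

**What should the class do?** Keep pups warm in another room, separate both groups for 30 minutes, then score 20 minutes of burying. Rehearse on separated mothers too.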